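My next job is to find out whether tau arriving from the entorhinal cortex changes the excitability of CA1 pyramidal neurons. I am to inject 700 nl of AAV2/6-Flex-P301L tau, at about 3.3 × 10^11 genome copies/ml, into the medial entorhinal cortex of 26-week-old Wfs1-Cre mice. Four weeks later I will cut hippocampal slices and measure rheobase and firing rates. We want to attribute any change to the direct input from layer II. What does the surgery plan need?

A quick result could credit the direct CA1 pathway with a change recorded in slices whose tau had gone substantially to the dentate gyrus. Wfs1-Cre does not prevent that by itself. An injection at DV −3.7 mm sends tau to the dentate and labels CA1 more weakly, while one at DV −3.3 labels CA1 strongly and leaves the dentate mostly clear.

So my coordinates are AP −4.85 and ML +3.45 mm from bregma, at DV −3.3. Before booking the rig, I will try both depths in a few mice, with a reporter included, and stain at four weeks for human tau (HT7), Wfs1 and reelin.

The neurons I will patch also express Cre, so stray virus could make them produce tau themselves. I therefore need in situ hybridization for human MAPT mRNA. Clear signal at the injection site, with signal in only about one in twenty tau-positive CA1 cells, would support transfer for most, though not for every cell I record.

If CA1 is labeled, the dentate is largely spared and mRNA-positive CA1 cells are scarce, I will inject the recording cohort at −3.3.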